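A trace of the surfactant Silwet helps bacteria carry a reporter gene into a cotton seedling. It also raises the plant's wound response, as do the bacterial strains that give the strongest signal. Why strains differ is unknown, but an investigator studying gene regulation risks recording the plant's reaction to the experiment.

Cartilage presents a similar difficulty. Its cells are freed by a night in enzymes, during which they remain alive and accumulate stress proteins. The resulting protein inventory mixes life in the joint with life in the tube. In each case, gaining access to cells alters them.

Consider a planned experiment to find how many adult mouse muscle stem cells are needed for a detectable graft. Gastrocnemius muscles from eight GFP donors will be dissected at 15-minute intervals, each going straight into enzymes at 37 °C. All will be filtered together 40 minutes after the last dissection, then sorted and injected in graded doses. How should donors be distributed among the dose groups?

The timetable holds living cells in the releasing treatment for anywhere from 40 to 145 minutes, and cells that have time to respond don't emerge as they went in. The enzyme bath is the provocation, as inoculation is for cotton, and the graft is the readout that inherits it. Randomising donors would spread the damage evenly, yet the required dose would still come out too high. Fixing the tissue first, which serves for cartilage, is unavailable when cells must regenerate muscle.

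What is known for these stem cells is that digestion activates p38 and JNK, diminishing survival and engraftment even when injection follows directly. Harvest into 1 µM SB202190 and 0.25 µM SP600125, and use the same in washes. Raise these to 10 µM and 2.5 µM for digestion and all other steps through sorting. Give each donor its own timer, drawing released cells off onto ice after 20 minutes and digesting the fragments for another 20. Only then pool the donors and draw every dose from that common suspension.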